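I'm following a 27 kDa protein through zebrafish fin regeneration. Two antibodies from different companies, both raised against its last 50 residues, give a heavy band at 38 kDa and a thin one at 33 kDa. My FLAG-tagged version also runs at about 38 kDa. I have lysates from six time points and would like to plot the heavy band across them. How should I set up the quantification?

First establish which band is yours. Your antibodies target the same region, so they may share an abundant off-target, and FLAG can slow migration more than its mass predicts. The faint 33 kDa band could be the real protein.

Run untagged, tagged and empty-vector samples together, probe for the protein itself, and take the untagged position as your reference. Add an N-terminal antibody, then probe equally loaded control and verified knockdown lysates with all three. Judge each band separately. Quantify the one that matches the untagged protein and weakens with every antibody.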